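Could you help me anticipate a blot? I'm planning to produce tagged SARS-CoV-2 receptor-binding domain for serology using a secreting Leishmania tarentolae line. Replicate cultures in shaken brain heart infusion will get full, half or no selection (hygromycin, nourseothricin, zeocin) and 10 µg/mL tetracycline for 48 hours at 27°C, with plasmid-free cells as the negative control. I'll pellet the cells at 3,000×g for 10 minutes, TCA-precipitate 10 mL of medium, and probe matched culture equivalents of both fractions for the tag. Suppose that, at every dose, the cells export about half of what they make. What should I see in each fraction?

Once tetracycline arrives, a cell begins making the domain and feeding it into the endoplasmic reticulum, where the signal peptide is removed and glycans can be added. Exported molecules accumulate in the medium, while those still folding, in transit or retained stay with the cell. Shaken, rich medium at 27°C suits these cells, and the line carries resistance to its selection drugs. Lowering selection for two days may alter yield somewhat, but is unlikely to abolish expression.

The main concern is that dying cells could release protein that looks secreted. For leakage alone to put half of the product in the medium, roughly half of the producing cells would have to empty themselves. A healthy, motile culture is more likely to lose a few percent, and 5% lysis would only shift a 50:50 split to about 53:47. Ten minutes at 3,000×g should also leave the cells intact, provided the medium is removed promptly. A look at motility at harvest is a proportionate check.

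The exported molecule then faces TCA precipitation alongside broth components. Denaturation should not destroy a linear tag, although an acidic or poorly dissolved pellet can weaken or distort the band. Acetone washing and thorough resuspension in buffered sample solution normally keep this a modest loss, far short of erasing half the product.

The blot should therefore show a tagged band in both pellet and medium, at roughly comparable intensity per culture equivalent, under full, half and no selection. It should lie at roughly 25–35 kDa, depending on the construct and tag, and the secreted form may be slightly shifted or broader through glycosylation. Total signal may vary with dose while the split stays near 1:1, with the medium perhaps a little fainter from recovery losses. Plasmid-free cells, grown without drugs they cannot resist, should lack this band in both fractions.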